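**Planning serial tumour cell counts**

A rat that ignores every filament pressed to its chin is easily written down as having no feeling there. But if the filaments were chosen for paws, they may simply be too gentle. While the animal feeds, its chin often needs more than their 15 g maximum.

A weakened CRISPR defence in bacteria invites the same misreading. It can fail completely in a virus plaque test, where the intact system excels, while still rejecting plasmid DNA. The successive infections that build a plaque probably conceal its partial activity.

Each test has a floor, below which modest and nonexistent look identical.

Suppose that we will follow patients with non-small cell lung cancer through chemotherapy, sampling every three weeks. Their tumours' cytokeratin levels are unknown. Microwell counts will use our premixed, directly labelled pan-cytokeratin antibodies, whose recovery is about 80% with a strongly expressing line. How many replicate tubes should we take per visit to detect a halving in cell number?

That calculation assumes that performance on a strong responder carries over to weaker ones, which may lie below the floor. Our reference line is the paw or the intact defence, and patients' cells may be the chin or the weakened one. If they are dim, recovery can be nearer 10%. We would order too few tubes and could mistake zeros for clearance, while extra tubes would leave the bias intact.

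Broad isoform coverage cannot guarantee a visible signal, so amplify the stain before settling replication.

1. Incubate with unlabelled IgG1 clones CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes, then wash three times.
2. Add Alexa Fluor 488 anti-IgG1 at 10 µg/mL, DAPI and CD45-PE for 20 minutes, then wash. Use IgG2a clone 5B1 for CD45, so that the secondary spares leukocytes.
3. Spike 10, 100 and 1,000 cells of a dim line in replicate, alongside unspiked controls.
4. Calculate tube numbers from that recovery and scatter, and revisit them with the first patient samples.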